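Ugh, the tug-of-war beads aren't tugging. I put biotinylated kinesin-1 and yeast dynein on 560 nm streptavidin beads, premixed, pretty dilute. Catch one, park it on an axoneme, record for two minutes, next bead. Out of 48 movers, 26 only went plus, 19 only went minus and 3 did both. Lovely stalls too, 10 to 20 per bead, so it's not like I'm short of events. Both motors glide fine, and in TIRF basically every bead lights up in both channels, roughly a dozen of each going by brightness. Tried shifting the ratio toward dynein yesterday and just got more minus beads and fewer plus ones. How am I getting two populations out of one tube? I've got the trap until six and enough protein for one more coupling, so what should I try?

My bet is that you have one population and are sampling one face of each bead. Only about a tenth of the surface can reach the axoneme, so just a couple of your motors are in play. Engaged motors and the nearby coverslip probably restrict rotation, making your 10 to 20 stalls repeats of one trial. Changing the ratio would just change which motor tends to face down.

Check this on your existing beads before coupling again. Record a few stalls, lift the bead clear of the axoneme and coverslip, and switch the trap off briefly so it tumbles. Recatch it and return it to the same axoneme. Try 10 to 15 movers. With your split, about half should switch direction if they all carry both motors, and none if there are two populations. Allow six active placements before calling any bead plus-only or minus-only.

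If almost none switch, most movers may carry just one working motor. Check your notes, because that predicts only about a quarter of all tested beads moved. Then spend ten minutes imaging bare beads at the same TIRF settings. If they glow, autofluorescence is inflating your count. If they're dark, you're probably counting motors that are inactive or can't bind from the bead, and gliding can look fine with only an active minority.

Either way, a real tug needs both motors within reach together, so use the last coupling to raise the total loading at the original ratio. Cut the bead number, since protein is limiting. Split the premix to give about 10 and 100 times your present motor-to-bead ratio. Wash the beads to remove loose streptavidin, sonicate briefly to break up doublets and block with about 1 mg/ml casein before adding motors, so fewer die on the surface. Allow 15 to 30 minutes on ice and keep the final volume small so you can still find beads.

Run the heavier loading first. Look for slow movement, long pauses and reversals without a snap back to the trap center. If ten beads show only turn-taking or one-way stalls, record with repeated placements until six, then link the two motors on a DNA scaffold next prep so they always arrive together.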